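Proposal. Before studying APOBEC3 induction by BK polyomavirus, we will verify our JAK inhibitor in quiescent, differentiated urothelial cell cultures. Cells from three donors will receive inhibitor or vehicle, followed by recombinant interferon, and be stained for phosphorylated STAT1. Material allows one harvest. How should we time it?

Review. A lone harvest can mistake slowness for absence, as when sulfonamide-resistant bacteria are missed on plates read at two days. Infected ureter poses that problem: APOBEC3 may be barely visible at day 14 and needs about day 21, appearing mostly in virus-negative neighbours of extruding cells.

But that requires a slow step between treatment and readout, there the progress of infection. You are supplying interferon directly, and STAT1 phosphorylation follows receptor binding within minutes, without any need for cell division.

The standard short assay is therefore right. Pretreat with inhibitor or vehicle for about an hour, add interferon, and fix 30 minutes later. Compare nuclear phosphorylated STAT1 in both groups with unstimulated cells.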